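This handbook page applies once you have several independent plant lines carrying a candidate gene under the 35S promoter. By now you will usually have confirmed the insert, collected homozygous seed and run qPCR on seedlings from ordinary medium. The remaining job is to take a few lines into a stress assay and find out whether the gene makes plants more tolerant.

Going straight to the assay could make you dismiss a protective gene, because a transcript that is abundant on ordinary medium can dwindle under stress.

1. **Sample every line and wild type with and without stress.** Match the assay's dose, stage and timing, since that is when the gene must act.
2. **Collect at least three independent pools per condition.** Their variation shows whether a drop is real.
3. **Calculate ΔCt = Ct(transgene) − mean Ct(references).** Use references unaffected by the treatment, or their drift will distort the answer.
4. **Choose the lines with the lowest ΔCt under stress.** This matters most, because unstressed rankings may not hold.
5. **Report retention, 2^−(ΔCt stress − ΔCt control), beside the phenotype.** One means stable expression. A fall in a single line suggests an insertion effect, while a shared fall implicates the construct and leaves a negative assay inconclusive.
6. **Investigate a shared fall before rebuilding.** An unrelated reporter with the same promoter and terminator separates their effects from those of the coding sequence.

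How often this happens is unknown, so check each construct.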